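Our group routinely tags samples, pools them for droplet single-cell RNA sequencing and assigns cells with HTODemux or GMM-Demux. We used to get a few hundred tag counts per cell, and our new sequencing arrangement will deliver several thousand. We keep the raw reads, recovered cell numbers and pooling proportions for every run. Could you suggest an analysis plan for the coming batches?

The jump from hundreds to thousands of tag counts matters most here. Although both callers refit their thresholds, they can become less accurate beyond an optimal depth and discard singlets as doublets. Falling negatives can disguise the loss.

Make CellBouncer's demux_tags or deMULTIplex2 your default. Roughly 100 counts per cell is generally enough, though noisy libraries may need more.

For each pool, estimate total doublets, D, as 0.8% per 1,000 recovered cells on standard 10x chips, or 0.4% on high-throughput chips. The called fraction should approach D × (1 − Σp²), where p is each sample's share.

The evidence is narrow, and antibody tags may differ from lipid tags, so measure the effect yourself. Subsample tag reads in triplicate at several levels from 0.1% to 50%. Run old and new callers on identical barcodes at each level and at full depth, watching for doublets that climb past expectation.

Check the opposite errors after switching. Both hashSolo and hashedDrops with confident.min=0.5 can accept doublets as singlets, while default hashedDrops can leave good cells unassigned.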